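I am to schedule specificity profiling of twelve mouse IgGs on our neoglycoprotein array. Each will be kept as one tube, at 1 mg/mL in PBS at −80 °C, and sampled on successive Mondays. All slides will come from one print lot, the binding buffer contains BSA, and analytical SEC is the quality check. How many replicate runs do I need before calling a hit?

Variation between printings is the obvious worry, but a single lot takes care of that.

What bothers me more is that every replicate shares a storage history, with an unprotected protein frozen again between runs. Stressed binders can acquire new binding, probably by aggregating or partly unfolding, and repeating a measurement cannot average away a change in the sample. My Monday tubes could therefore give a few spots that return and strengthen each week. I would call those reproducible specificities.

So storage comes before the replicate count. IgG frozen without a stabilizer can give false, selective-looking array signals while its SEC trace stays normal. I'll measure concentration, set aside an unfrozen reference to profile early, and add one volume of 10% BSA to nine of antibody, correcting for dilution. Then I'll quickly freeze 20 µL aliquots and schedule three runs, each from a new one. An identically handled antibody against a known protein will go alongside. In every run I'll inspect the artifact-prone spots, dinitrophenylated BSA and the Kdo trisaccharide, before counting any hits.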